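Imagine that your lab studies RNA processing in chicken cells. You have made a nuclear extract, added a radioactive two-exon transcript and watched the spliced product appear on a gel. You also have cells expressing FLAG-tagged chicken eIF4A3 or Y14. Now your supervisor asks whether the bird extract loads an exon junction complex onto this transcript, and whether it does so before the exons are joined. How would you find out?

Put 1% Empigen BB into half of each pulldown, during binding and every wash, and leave out crosslinking. That comparison tells you whether the complex was deposited or eIF4A3 was simply recruited.

Why? In gentle buffer, eIF4A3 can drag down RNA just by associating with the splicing machinery. Empigen breaks that link. You might expect it to tear off Y14 too, since Y14 holds RNA only indirectly. But MAGOH and Y14 latch ATP-bound eIF4A3 around the RNA, and the whole assembly survives. Either bait gives you spliced mRNA.

Now let's take it in order. You make a normal transcript and a 3′ splice-site mutant that cannot ligate its exons. You also shorten the first exon of each to about 15 nucleotides. The complex sits 20–24 nucleotides upstream of the junction, so these offer it no seat.

Mix your tagged cell extract into the nuclear extract first, because the subunits barely exchange once assembled. Set up tag-only and intronless controls, and splice for about two hours.

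Then split. Your gentle buffer is 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Capture on anti-FLAG beads with and without Empigen, add proteinase K, extract, and load beside 12% input. Take each band, subtract tag-only background, divide by its input band and multiply by 0.12. Comparing halves shows your detergent losses.

What should you see? Normal mRNA survives with both baits. So does stalled full-exon RNA if loading precedes ligation. Stalled short-exon RNA appears only with eIF4A3 in gentle buffer. Short-exon mRNA and intronless RNA stay near background.

These expectations come from qualitative work on one substrate family in human extracts, so run a human reaction beside your chicken one. Validate mutant baits, BTZ or UPF3b separately. And remember that a surviving band demonstrates stable assembly, whether or not your bait touches RNA.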